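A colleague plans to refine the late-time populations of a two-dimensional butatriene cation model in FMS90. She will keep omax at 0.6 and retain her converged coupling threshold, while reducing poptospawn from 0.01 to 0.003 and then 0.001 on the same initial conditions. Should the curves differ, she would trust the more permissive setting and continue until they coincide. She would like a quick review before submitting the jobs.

Her rule of trusting the more permissive setting is right. It would fail if she were varying omax, since relaxing the redundancy test with that number also stiffens the parent-overlap test, and extreme values slow transfer in this model. But her omax stays at 0.6. She is changing only the minimum population needed to spawn, so lowering it lets weakly populated functions produce children without making another test stricter. She should submit the jobs as written and adopt the value at which the late-time curves coincide.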